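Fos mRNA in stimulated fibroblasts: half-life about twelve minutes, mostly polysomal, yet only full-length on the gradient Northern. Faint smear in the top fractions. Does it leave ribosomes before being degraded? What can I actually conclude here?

You can conclude that most intact Fos mRNA sediments with polysomes, but not where it is degraded. Rapid decay on ribosomes would also leave only full-length RNA visible, and the smear could be released intermediates or breakage during handling.

To distinguish these possibilities:

1. Reprobe for a stable mRNA such as Gapdh. A similar smear suggests handling damage.
2. Compare 5′ and 3′ Fos probes about 30, 45 and 60 minutes after stimulation. While transcription continues, new mRNA can swamp fragments, so try 5 µg/ml actinomycin D for one half-life (twelve minutes), then freeze ribosomes with emetine. Look for shortened polysomal RNA detected only by the 3′ probe. This may not work for Fos, which elongation inhibitors stabilize, so also try adding emetine only at lysis.
3. Deplete XRN1 and assay fractions for decapped Fos by adapter ligation RT-PCR, checking that any heavy signal shifts with puromycin.

Decapped RNA on polysomes would support decay beginning on ribosomes. Finding it only at the top would favor prior release, although ribosomes could also have run off after decapping.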